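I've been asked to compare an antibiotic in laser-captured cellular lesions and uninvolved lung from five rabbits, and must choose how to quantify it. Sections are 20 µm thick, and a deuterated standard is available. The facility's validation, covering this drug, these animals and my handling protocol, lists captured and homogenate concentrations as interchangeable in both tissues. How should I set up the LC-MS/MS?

Anything I spike in will arrive after cutting and dissection, and a late addition can't register earlier losses. When those differ between materials, the comparison is skewed. Microdissected lesions can wrongly rank below lung that way, probably because drug decays or resists extraction.

That requires at least one tissue to read low against its homogenate, however. Here the methods agree in both, for my drug under my conditions, so there is nothing to correct.

I'll prepare matrix-matched calibrators, add the deuterated standard at extraction, and convert amounts to concentrations using captured area times thickness. Then I'll calculate each rabbit's lesion-to-lung ratio and report the unscaled geometric mean with its confidence interval.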